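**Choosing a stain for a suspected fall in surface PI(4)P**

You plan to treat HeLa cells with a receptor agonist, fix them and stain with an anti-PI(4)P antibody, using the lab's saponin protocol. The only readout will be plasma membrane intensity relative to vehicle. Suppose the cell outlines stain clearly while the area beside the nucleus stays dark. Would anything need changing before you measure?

Nothing needs changing. In saponin, PI(4)P antibodies show the plasma membrane and miss the Golgi, so the dark area is expected and does not mean that the lipid is absent there. That becomes a problem when you need several pools in the same cell, which calls for a purified, dye-labelled PI(4)P probe with its complete recipe of warm fixation and cold saponin staining. Your readout is the plasma membrane alone, and missing Golgi signal cannot alter it. Keep the antibody and saponin, process both groups identically, and measure as planned.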